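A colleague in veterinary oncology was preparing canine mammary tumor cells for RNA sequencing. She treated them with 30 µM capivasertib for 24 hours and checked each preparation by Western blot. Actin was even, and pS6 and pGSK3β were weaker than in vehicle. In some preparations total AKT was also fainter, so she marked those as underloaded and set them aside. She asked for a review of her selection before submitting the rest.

The excluded preparations should be reconsidered. Even actin argues against underloading, and a day of ATP-competitive AKT inhibition can lower total AKT. Her selection might therefore favor weakly treated cells.

She should divide each band by actin, then by the corresponding vehicle ratio, and accept evenly loaded samples with reduced pS6 and pGSK3β, whether total AKT drops or holds. About three pilots in these canine cells should establish the cutoffs, confirm viability and settle the direction of pAKT, which usually rises but sometimes falls with this drug class.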